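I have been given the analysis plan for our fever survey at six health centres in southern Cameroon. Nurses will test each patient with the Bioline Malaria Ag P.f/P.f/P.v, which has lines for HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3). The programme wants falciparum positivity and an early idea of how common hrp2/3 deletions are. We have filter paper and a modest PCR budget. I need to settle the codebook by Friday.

The natural first move is to count either P.f line as falciparum and call T2 without T1 a suspected deletion. But malariae and ovale circulate here, and T2 alone appears to be their usual result on this kit. I would be inflating both numbers the programme wants. That pattern must not enter my data as falciparum, even provisionally.

The falciparum share of T2-only results is roughly dF / (dF + 0.86M + 0.8O). F, M and O count detectable single-species falciparum, malariae and ovale infections, and d is the fraction of falciparum showing only T2. If I suppose counts of 500, 40 and 20, with d at 3%, I get 15/65.4, or under a quarter.

My plan is as follows.

1. Nurses will record every line separately and take a dried blood spot before treating.
2. I will code T2 alone as "malaria positive, species unresolved". It counts toward overall positivity but stays out of falciparum totals until confirmed.
3. I will code T1, with or without T2, as falciparum, and T3 alone as vivax. Coinfection remains possible, and negatives can hide malariae or ovale.
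4. Nobody will judge species by darkness, since malariae can give a strong T2.
5. Unresolved patients will get prompt treatment under national guidelines, covering falciparum.
6. Their spots will go for four-species PCR, with expert microscopy as the fallback. Only PCR-confirmed falciparum goes on to deletion testing, and ovale patients will be recalled for assessment for relapse prevention.

Findings differ between laboratories, ovale data are sparse, and low-density infections may cross-react less. I will therefore tabulate patterns against PCR species, including a sample of the other patterns and negatives, and substitute local rates in the formula. I will calculate T2 specificity against each non-target species separately, because pooling can hide a failure. If confirmation falls through, I will report falciparum positivity both with and without the T2-only results.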